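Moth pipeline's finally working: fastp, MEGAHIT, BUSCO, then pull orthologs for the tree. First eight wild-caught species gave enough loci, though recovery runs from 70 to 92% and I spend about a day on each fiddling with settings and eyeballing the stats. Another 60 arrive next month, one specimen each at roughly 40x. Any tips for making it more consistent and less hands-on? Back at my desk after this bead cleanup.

I'd freeze one set of settings and stop tuning each species by hand. Much of that spread probably reflects heterozygosity, which fragments assemblies of wild moths, and a tree tolerates some missing loci well.

- Wrap the pipeline in Snakemake or Nextflow with a sample sheet, pinned versions, one Lepidoptera BUSCO dataset and a MultiQC report.
- Add KMC and GenomeScope at k=21 to distinguish high heterozygosity from low real coverage. For poor assemblies, map the reads back. Excess length with lower depth and heterozygosity than expected suggests alleles assembled separately.
- Test Redundans once on your best and worst assemblies, and adopt it if it helps. Uncollapsed alleles appear as duplicated, fragmented or missing BUSCOs and get dropped from single-copy sets. If fragmentation dominates, try SPAdes too, and script a few neighbouring k-mer settings, since small changes can matter greatly.
- Pass anything above roughly 70% single-copy recovery without inspection. Send the rest through one automatic rescue, such as aTRAM or HybPiper using proteins from your best species, and resequence only those short of coverage.
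- Keep loci present in at least 70 to 80% of taxa, then run MAFFT, trimAl, IQ-TREE and ASTRAL, with TreeShrink to catch suspiciously long branches.
- Pull COI from each assembly and check it against BOLD for swaps, misidentifications and parasitoids.

Rerun the first eight untouched before the rest arrive. If the tree and its support match your hand-tuned version, you can safely give up the fiddling.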